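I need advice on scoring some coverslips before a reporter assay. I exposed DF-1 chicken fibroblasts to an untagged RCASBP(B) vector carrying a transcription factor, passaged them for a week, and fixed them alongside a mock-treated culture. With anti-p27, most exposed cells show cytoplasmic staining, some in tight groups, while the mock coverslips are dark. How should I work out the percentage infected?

Count the p27-positive cells and divide by the total number of nuclei, as is customary. Gag staining becomes misleading when the host carries endogenous proviruses that make the same protein. That is common in embryos and primary cells from ordinary flocks, even SPF ones, and calls for detecting the vector's subgroup-specific envelope. Your cells are DF-1, which derive from line 0 chickens and lack those loci, so specific p27 signal can be attributed to your vector.

Counterstain the nuclei and image randomly chosen fields at fixed exposure, choosing them in the nuclear channel to avoid favoring bright areas. Set the threshold from the mock culture, and check a secondary-only coverslip for background. Count several hundred cells per coverslip, then calculate 100 × positive cells/total cells for each independent culture. Include the tight groups, which are expected when infected cells divide and pass virus to their neighbors.

Before the reporter assay, confirm expression of the transcription factor separately, because p27 establishes only that a cell is infected.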